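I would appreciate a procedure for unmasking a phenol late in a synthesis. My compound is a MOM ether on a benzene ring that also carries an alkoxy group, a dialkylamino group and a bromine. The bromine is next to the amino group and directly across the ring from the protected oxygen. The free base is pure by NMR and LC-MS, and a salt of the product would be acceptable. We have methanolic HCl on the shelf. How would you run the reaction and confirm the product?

The position of your bromine is what matters: it is ortho to an amino donor and will be para to a free hydroxyl. On so rich a ring, bromination is probably reversible in acid. The brominated carbon takes up a proton, and halide removes the bromine. HCl can thus leave debrominated material and create a chlorinating mixture that gives the aryl chloride, which may be difficult to remove. Use HBr instead, because any bromine released becomes Br₂ and can re-form the compound you want. Make that change before trying a shorter or colder HCl reaction.

1. Start with a small portion of the free base. Avoid hydrochloride salts and other chloride sources, and omit electron-rich scavengers, which could capture the bromine for good.
2. Make a roughly 0.1 M solution in dry methanol and cool it to −60 °C in a fume hood.
3. Add acetyl bromide dropwise, using 0.30 mL per mmol of substrate, or about 4 equivalents. Its reaction with methanol supplies the HBr and releases heat.
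4. Stir for 30 minutes in the bath and then for about 12 hours at room temperature. Confirm that conversion is complete.
5. Remove the volatiles under vacuum and collect the hydrobromide without an aqueous workup.
6. Examine the crude salt by LC-MS. Counting down from the product's ⁷⁹Br ion, the aryl chloride is 44 units lighter, with a 3:1 isotope pair in place of 1:1. The debrominated arene is 78 units lighter and has no halogen pattern. Proton NMR alone is insufficient, since the chloride shares the product's aromatic splitting.
7. Determine the HBr content by elemental or halide analysis before calculating a yield, remembering that the aniline nitrogen can also be protonated.

This advice rests on limited experience and an unproven mechanism, so let the LC-MS of your small portion decide whether you commit the rest.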